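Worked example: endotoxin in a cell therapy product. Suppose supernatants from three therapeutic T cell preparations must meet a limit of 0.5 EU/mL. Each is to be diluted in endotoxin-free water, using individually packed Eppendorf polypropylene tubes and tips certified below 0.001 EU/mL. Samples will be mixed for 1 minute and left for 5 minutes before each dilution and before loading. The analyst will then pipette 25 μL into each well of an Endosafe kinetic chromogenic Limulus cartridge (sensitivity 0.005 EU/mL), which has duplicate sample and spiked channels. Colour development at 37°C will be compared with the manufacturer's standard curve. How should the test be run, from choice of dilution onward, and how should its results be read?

First we work out how far we can dilute. The limit divided by the sensitivity, 0.5/0.005, gives a maximum valid dilution of 100-fold. Medium and protein can interfere with the lysate, so we want to use some of that room.

Could the plastics distort the result? At 1:20, our limit corresponds to 0.025 EU/mL in the well. A contribution below 0.001 EU/mL is under 4% of that, and below detection. Leached inhibitors or enhancers are unlikely to matter after such brief contact, and would show in the spiked channels. Polypropylene can also adsorb endotoxin, which the spike would miss, but minutes of contact with a protein-containing sample should lose little. We can keep these consumables.

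So we dilute each supernatant 1:20, say 50 μL into 950 μL, mix and stand as planned, enter the cartridge lot calibration and dilution factor, and load 25 μL into all four wells. We accept a run when spike recovery is 50 to 200% and the reaction-time coefficients of variation for both pairs are below 25%. An invalid run is neither a pass nor a failure: we repeat it, at 1:50 or at most 1:100 if recovery was the problem. For valid runs, we apply the dilution factor once, checking whether the reader already has. An undetectable result at 1:20 is reported as below 0.1 EU/mL. Each preparation passes if its corrected result is below 0.5 EU/mL, and otherwise we hold it and investigate.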